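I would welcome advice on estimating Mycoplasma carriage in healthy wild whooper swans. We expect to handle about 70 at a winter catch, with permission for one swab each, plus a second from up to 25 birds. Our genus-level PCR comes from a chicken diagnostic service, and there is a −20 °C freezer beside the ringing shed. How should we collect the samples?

Deterioration in the field need not trouble you, since you can freeze everything that day.

What concerns me is that your methods come from one host and are going to another. Related microbes can settle in different organs in different animals, and even an assay that recognises them all detects only what the swab touched. A chicken service will probably suggest the airway. If swan mycoplasmas live elsewhere, you would underestimate carriage and might declare the flock nearly free of it.

There is a specific reason to suspect this. In apparently healthy wild geese, the cloaca is the place to find carriers, and throat swabs miss the great majority. Swans are close relatives, although that does not prove they follow suit.

I would therefore take a cloacal swab from every swan. Ease a sterile synthetic swab 1–2 cm into the vent, rotate it against the lining and put it in PCR-compatible medium. Include an internal amplification control, because faeces can inhibit PCR. Spend your 25 extra swabs on throats, test them separately, and count the birds positive at only one site. If swans resemble geese, cloaca-only positives should clearly outnumber throat-only ones.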